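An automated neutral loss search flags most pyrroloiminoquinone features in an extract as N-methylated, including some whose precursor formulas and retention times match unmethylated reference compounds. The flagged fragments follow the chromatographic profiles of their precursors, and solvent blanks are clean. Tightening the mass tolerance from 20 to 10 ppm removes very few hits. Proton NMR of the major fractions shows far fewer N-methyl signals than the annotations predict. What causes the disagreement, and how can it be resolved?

The likeliest cause is that the search treats a real but nonspecific loss as proof of N-methylation. Pyrroloiminoquinones with no methyl group can lose a methyl radical (15.0235) and CH4 (16.0313) at around 40 eV, apparently by rearrangement of the core, though the mechanism is unknown. They also contain a ring methylene attached to nitrogen, so losses such as CH3N (29.0265) or C2H3N (41.0265) need no N-methyl group either. No mass tolerance can separate identical formulas. Coeluting fragments and clean blanks argue against background, and I'd trust the NMR for the major compounds.

The next possibility is a scoring problem. If the script searches all pairs of peaks, fragments from separate pathways can differ by CH3 or CH5N (31.0422) without either having been lost. Restrict it to losses from the monoisotopic precursor, with fragment formulas that fit within the precursor formula. Co-isolation of methylated analogues is less likely, and mainly worth pursuing if you used wide isolation windows, in which case reacquire at about 1 m/z.

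The quickest test is to run an unmethylated reference such as makaluvamine I, or a fraction confirmed by NMR, at the same collision energy and have the script print the peaks behind each flag. A flagged loss from the precursor shows that the rule is nonspecific, while a flagged gap between fragments points to the pairing logic. If the reference passes but the matching extract feature fails, co-inject them on a shallower gradient to look for an overlapping compound.

Then rebuild the rule within each structural class using known methylated and unmethylated compounds. For a putative N-methyl label, require a formula one CH2 (14.0157) above the unmethylated counterpart, together with correspondingly shifted core fragments, or a match to an N-methyl reference spectrum. Leave features supported only by methyl loss unassigned, and use its intensity only if several standards of each kind separate cleanly within that class on your instrument.

Confirm important assignments by edited HSQC and HMBC, since an extra carbon could also be O-methyl, S-methyl or part of a side chain. HSQC also reveals N-methyl signals hidden near 3.3 ppm under residual methanol or water in DMSO. Minor features may fall below NMR detection, so report those that pass the new rule as possible methyl homologues with the position unassigned until you have a standard or enough material.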